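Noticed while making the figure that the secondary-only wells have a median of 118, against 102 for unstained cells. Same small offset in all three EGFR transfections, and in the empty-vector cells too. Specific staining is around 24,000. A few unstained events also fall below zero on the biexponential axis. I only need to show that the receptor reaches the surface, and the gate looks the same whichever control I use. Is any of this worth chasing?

No, none of this is worth chasing, and you can go ahead with the figure. Your specific staining is about 200 times either control, and the 16-unit offset is less than 0.1% of that signal.

Both observations are normal:

- The shift from 102 to 118 is what you'd expect from a trace of secondary antibody sticking to cells. It appears equally in the empty-vector cells, so it has nothing to do with the transfected EGFR.
- The events below zero come from baseline subtraction and, if you used it, compensation. Measurement noise puts some dim cells slightly on the negative side, and the biexponential axis is designed to display them. Leave them in the plot and in the medians.

For the figure, I'd overlay histograms from one representative transfection, using the same axis for every sample and normalising each to its mode. Show the stained EGFR cells against the secondary-only control, and include empty-vector cells stained with both antibodies if you have them, since they show what the transfection added. Any modest signal in those cells may simply be endogenous EGFR, which many common lines express. The unstained trace can be left out or moved to the supplement, because it will sit almost on top of the secondary-only one.

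Since the gate doesn't change, pick one control and use it throughout. Secondary-only is the more natural choice of the two, with the threshold set so that about 1% or fewer of its events are positive. If you want numbers beside the histogram, plot the median or percentage positive for each of the three transfections as individual points. There's no need to subtract a background this small.

In the legend, give the gating control and number of transfections, and state that the cells were unpermeabilised and the antibody recognises the extracellular domain. Provided that's how you stained them, those details establish that the signal is at the surface, and you have what you need.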